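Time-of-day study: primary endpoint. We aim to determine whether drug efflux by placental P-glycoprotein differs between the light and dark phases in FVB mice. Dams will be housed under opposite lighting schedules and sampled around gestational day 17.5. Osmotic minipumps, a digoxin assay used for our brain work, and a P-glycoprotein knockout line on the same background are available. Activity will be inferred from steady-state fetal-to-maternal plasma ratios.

The natural first choice is digoxin, but it could conceal a rhythm. In late FVB pregnancy, even deleting the pump scarcely shifts digoxin's fetal ratio, despite raising its maternal brain-to-plasma ratio some fortyfold. Paclitaxel's fetal ratio rises several-fold in these mice, so we will infuse paclitaxel.

Matings will be timed to equalize gestational age at sampling. Each phase will include knockout-by-knockout pregnancies to define zero activity. Because paclitaxel's response to partial changes is uncertain, similar ratios will not exclude a modest rhythm. We will report each phase's knockout ratio divided by its wild-type ratio.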